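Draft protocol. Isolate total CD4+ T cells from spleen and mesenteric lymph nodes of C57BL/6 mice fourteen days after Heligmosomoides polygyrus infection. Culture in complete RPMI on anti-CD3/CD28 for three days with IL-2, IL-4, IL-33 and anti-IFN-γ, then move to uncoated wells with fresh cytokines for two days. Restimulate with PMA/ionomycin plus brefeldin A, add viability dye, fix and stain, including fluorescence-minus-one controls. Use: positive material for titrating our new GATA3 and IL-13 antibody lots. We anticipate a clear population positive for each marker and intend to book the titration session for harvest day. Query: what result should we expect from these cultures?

The starting material favours you. Two weeks into H. polygyrus infection, the mesenteric nodes contain a substantial Th2 population. Spleen dilutes it, but IL-4 with IFN-γ blockade should push the naive cells toward GATA3 expression too. Five days can be short for strong IL-13 production from naive cells alone, whereas your already primed cells have a head start, and IL-33 should help those bearing its receptor.

I do wonder about regulatory T cells, since total CD4 preparations include them and both IL-2 and IL-33 can support their growth. They would start at roughly 10 to 20 percent, though, and would need two or three extra doublings over vigorously dividing conventional cells just to draw level. That seems unlikely in five days, and strong costimulation with added IL-2 weakens their suppression. Some effectors will die on reactivation, but moving off anti-CD3 at day three limits that loss.

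Would enough positives remain? Even if only five percent made IL-13, acquiring 50,000 live cells would give 2,500 positive events per dilution, which is ample. PMA and ionomycin with brefeldin A should reveal them, and the nonproducers provide an internal negative. GATA3 may appear as a shift of most of the culture instead of a separate peak, which is still usable for titration. Because it is nuclear, I'm taking your fixation step to mean the usual transcription factor fixation and permeabilisation buffer.

I expect, with good confidence, a large GATA3-positive population and a clear, probably smaller, IL-13-positive subset. Go ahead and book the titration for harvest day.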